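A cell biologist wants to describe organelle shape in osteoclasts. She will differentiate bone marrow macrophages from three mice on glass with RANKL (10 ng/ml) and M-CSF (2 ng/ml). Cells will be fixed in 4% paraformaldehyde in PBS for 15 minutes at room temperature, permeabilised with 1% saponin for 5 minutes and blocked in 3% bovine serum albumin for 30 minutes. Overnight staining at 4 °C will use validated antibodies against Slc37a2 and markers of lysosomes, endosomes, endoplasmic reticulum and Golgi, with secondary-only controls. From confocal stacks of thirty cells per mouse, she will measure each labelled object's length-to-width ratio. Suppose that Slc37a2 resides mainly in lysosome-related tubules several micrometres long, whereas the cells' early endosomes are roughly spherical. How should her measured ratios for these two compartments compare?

I start with what she would see in life. A tubule three micrometres long, with its width blurred to roughly 0.3 micrometres by the microscope, would have a ratio near ten, while a spherical endosome would be near one in the imaging plane. The question is whether that tubule survives preparation.

Lysosomal tubules are thin membranes held extended by motors and microtubules. Formaldehyde crosslinks proteins relatively slowly and barely fixes lipids, so the membrane can bead, break or retract before it is stabilised. Room-temperature paraformaldehyde in PBS, without glutaraldehyde, preserves such structures poorly. Would the damage be large enough to matter? Breaking my example into five or six pieces brings each ratio below two, and that degree of fragmentation is quite plausible. Round endosomes stay round, so the error selectively removes the difference she wants to measure. Antibody validation and secondary-only controls would not reveal it, because the fragments still stain specifically.

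I also wonder about the 1% saponin, which is a strong treatment for lightly fixed membranes. It could make the labelling more discontinuous, but I regard it as secondary, since gentler permeabilisation cannot restore tubules already broken.

I therefore expect Slc37a2 to appear mostly as puncta or short rows of beads, with ratios of roughly one to two, overlapping or only slightly exceeding those of early endosomes. A few tubules may survive, but she could wrongly describe the compartment as vesicular. I would first image live osteoclasts at 37 °C using LysoTracker or chased fluorescent dextran, then watch the same cells during fixation. For immunostaining, I would try prewarmed paraformaldehyde with about 0.1–0.2% glutaraldehyde in a microtubule-preserving buffer, followed by quenching and milder saponin, checking that both the tubules and the epitopes survive.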